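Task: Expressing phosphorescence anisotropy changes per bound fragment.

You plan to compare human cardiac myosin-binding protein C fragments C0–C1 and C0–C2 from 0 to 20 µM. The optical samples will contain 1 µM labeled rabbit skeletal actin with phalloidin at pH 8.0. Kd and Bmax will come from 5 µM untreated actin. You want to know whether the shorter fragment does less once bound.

**Problem.** Those constants will make C0–C1 look about half as effective per molecule as it is, because it binds the optical samples' actin at only about half the calculated level. C0–C2 follows its calculation below 10 µM, but your titration goes higher.

**Cause.** This is unknown. Binding may be too complex for a simple saturation curve, or the label or phalloidin may weaken it when actin is dilute.

**Fix.** Cosediment each fragment in 200 µl of 1 µM actin, reproducing the optical label, phalloidin, buffer and temperature. Span 0 to 20 µM fragment and quantify molecules bound per protomer.

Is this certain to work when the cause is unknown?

It removes the extrapolation error whatever the cause, provided the pellets are large enough to quantify, because you are measuring occupancy in the conditions that matter. It will not tell you why the prediction fails.

**Reporting.** Any response plateau you observe directly remains valid. Replot anisotropy against measured occupancy, and replace earlier per-molecule values wherever measured and calculated binding differ.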